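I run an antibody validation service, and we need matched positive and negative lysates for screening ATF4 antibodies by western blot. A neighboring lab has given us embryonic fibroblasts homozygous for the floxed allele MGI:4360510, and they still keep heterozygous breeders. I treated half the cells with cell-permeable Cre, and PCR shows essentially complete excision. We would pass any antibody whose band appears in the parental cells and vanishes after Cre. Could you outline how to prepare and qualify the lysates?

Your positive lysate is the one that needs qualifying. This allele has been described as null even without Cre, since the loxP cassette disrupts the splice donor following exon 1. If that holds in your cells, a good antibody will show no ATF4 in either lane and you will reject it. The protein evidence covers just one tissue from one colony, so test the fibroblasts directly.

1. Ask your neighbors whether they or their supplier have compared Cre-free homozygotes with wild types. Ask also whether homozygotes fall below 25% at weaning, die early, or have small eyes and low weight.
2. Sequence the insertion junctions from parental cell DNA. Align them with normal Atf4 and inspect the splice sites.
3. Obtain wild-type and homozygous fibroblasts from several littermate embryos of a heterozygote intercross. The wild types are the essential addition.
4. Treat matched cultures with vehicle or 1 µM thapsigargin for four hours, because unstressed cells contain little ATF4. Verify the response by PERK phosphorylation, which does not require ATF4.
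5. Blot with an antibody already validated elsewhere, including your Cre-treated cells. Subtract background and normalize to total protein. Retained expression equals the induced Cre-free homozygote signal divided by the induced wild-type signal. Compare any deficit with the variation between wild-type embryos.
6. Support the result by measuring a target such as Trib3 and running RT-PCR across the first Atf4 exon junction.

Should the induced wild types be blank, sort out the treatment or detection before scoring anything. Retention near one, with loss after Cre, qualifies your original pair. Intermediate retention makes the parental cells a weak standard, so put wild-type lysate on every gel.

I would plan for retention near zero. In that case, bank induced wild-type lysate as your positive and induced homozygous lysate as your negative. The Cre step then adds little, and any antibody already failed against the original pair deserves another test.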